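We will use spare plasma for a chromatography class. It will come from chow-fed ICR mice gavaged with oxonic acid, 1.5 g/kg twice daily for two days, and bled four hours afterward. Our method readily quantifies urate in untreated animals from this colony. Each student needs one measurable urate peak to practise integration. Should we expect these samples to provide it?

Review. Partial inhibition can go unseen when the remaining activity meets demand, much as worm lamin missing a few phosphorylation sites still extracts normally, possibly because the rest are enough. Here, residual uricase may keep urate near saline levels. Results depend on the laboratory and regimen, so anyone needing a rise should verify it in a pilot.

That could spoil your class only if the peak had to grow to become measurable. Untreated plasma already gives one, and inhibiting urate breakdown should either leave it alone or enlarge it. Expect usable peaks in both cases, and run the samples as planned, with your ordinary standards.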